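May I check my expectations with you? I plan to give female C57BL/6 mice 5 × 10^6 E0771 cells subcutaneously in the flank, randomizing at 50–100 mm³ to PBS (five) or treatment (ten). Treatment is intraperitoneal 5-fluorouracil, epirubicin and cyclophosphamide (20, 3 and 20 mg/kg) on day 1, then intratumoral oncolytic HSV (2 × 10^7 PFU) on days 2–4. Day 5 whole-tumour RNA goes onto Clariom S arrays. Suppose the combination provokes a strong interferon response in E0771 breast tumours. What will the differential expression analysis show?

Let's put the amounts side by side. A 50–100 mm³ tumour holds roughly tens of millions of cells, and we deliver 6 × 10^7 PFU over three days, so exposure is substantial even with uneven spread. Could the signal fade, or could HSV shut off host transcripts before we sample? Interferon-stimulated genes rise within hours and commonly stay elevated for a day or more, and we harvest about a day after the last dose. Shutoff affects infected cells, while secreted interferon reaches their uninfected neighbours. We would need nearly uniform infection to lose that signal, which is unlikely.

Next we have chemotherapy, which could deplete responding leukocytes. These are modest single doses, though, and tumour and stromal cells also respond to interferon. Cell proportions may shift without cancelling inductions that are often severalfold or greater.

Then we have the flank, whose stroma differs from the mammary fat pad. Both arms share that site, so its baseline effects cancel. It could change the response's size or the accompanying infiltrate, but antiviral signalling does not require breast tissue, and the site is very unlikely to create or abolish it.

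We should therefore see treated tumours separate from PBS controls, with interferon-stimulated genes such as Ifit1, Isg15, Rsad2, Irf7, Oas family members, Stat1 and Cxcl10 prominently increased. Antiviral, chemokine and antigen-presentation pathways should be enriched, even if the interferon transcripts themselves are weak. With these two arms, we attribute that signature to the regimen as a whole, without separating the contributions of virus and chemotherapy.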